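Injury grows with the strength and length of an exposure, until an experiment records the failure of its own preparation. Strength is the problem for stem-cell-derived brain endothelium on serum-free chips. Cytokine mixtures at doses routine elsewhere strip cells from the layer, for unknown reasons, so leakage reflects holes rather than inflammatory signalling.

Duration is the problem for rat sensory neurons expressing a fragment that pulls a scaffold protein off the Golgi. Survival falls over days, possibly as the fragment accumulates, and death resembles a specific block of axon growth. Neither tool can be assumed harmless outside its tested range.

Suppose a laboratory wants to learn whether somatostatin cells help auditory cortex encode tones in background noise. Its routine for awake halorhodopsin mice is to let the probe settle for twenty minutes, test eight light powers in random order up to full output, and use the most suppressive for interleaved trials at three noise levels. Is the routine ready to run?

One step delivers the greatest available dose without evidence that the tissue tolerates it. As with the cytokines and the fragment, later measurements could describe the resulting damage. The support at risk is the inhibition-stabilized network, which after excessive silencing can become unresponsive to sound and irreversibly bursty. Poor encoding in both conditions might then suggest, falsely, that somatostatin cells contribute nothing. Counting surviving cells would not settle this, since none need die for activity to change.

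This outcome has no established threshold and is not seen in every laboratory, so the routine needs both a gentler calibration and a check. Record spontaneous and tone-evoked activity before illumination. Replace the random series with brief ascending pulses in silence, ending at the first clear increase in spontaneous firing, with 25–100% acceptable. Keep that power for all noise levels. Verify after calibration, and after the last block, that light-off firing, burstiness and responses retain their starting values.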